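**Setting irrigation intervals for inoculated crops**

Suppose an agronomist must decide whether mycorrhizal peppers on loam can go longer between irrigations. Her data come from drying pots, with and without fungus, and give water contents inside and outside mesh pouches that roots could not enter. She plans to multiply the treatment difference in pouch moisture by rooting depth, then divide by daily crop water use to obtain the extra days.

The schedule is sound only if that difference survives without mesh. In drying loam, mesh can behave like a partial air gap, which hyphae may simply span.

First run evaporation tests on fungus-free cores with and without mesh, recording potentials on both sides. Use these and the retention curve to predict pouch moisture from surrounding moisture. Confirm that controls fit the mesh baseline, and carry forward only fungal depletion beyond the mesh-free baseline. If none remains, these data justify no extra days. The effect is little studied, and soil structure may change too, so verify any schedule in field plots.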